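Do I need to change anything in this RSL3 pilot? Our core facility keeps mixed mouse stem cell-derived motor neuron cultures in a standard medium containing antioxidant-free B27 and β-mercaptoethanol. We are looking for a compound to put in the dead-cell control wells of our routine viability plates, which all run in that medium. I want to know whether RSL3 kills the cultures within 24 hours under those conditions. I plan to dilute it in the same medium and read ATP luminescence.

Your plan is right as it stands.

β-Mercaptoethanol causes trouble when someone wants to know whether these cultures can undergo ferroptosis and takes survival under RSL3 as intrinsic resistance. It protects them even with antioxidant-free B27, though results vary between labs, which is why that question calls for curves with and without it.

You are asking whether RSL3 kills in the medium your routine plates use. Any protection from that medium is part of the answer, and a dose chosen in another recipe could fail on your real plates. Proceed in the ordinary way.

1. Grow and plate one batch at the facility's normal density, and treat it at the normal age, so that the pilot represents later plates.
2. Dilute RSL3 in complete standard medium. Twofold steps from 2 µM to below 1 nM cover a broad range. Hold DMSO constant across the series.
3. Include replicate vehicle wells and cell-free blanks in that medium. Add RSL3 plus 1 µM ferrostatin-1 wells if you also want to see whether any death is ferroptotic.
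4. Dose the cells as you would on a routine plate, keeping β-mercaptoethanol at its usual concentration everywhere.
5. Read luminescence after 24 hours. Subtract the blank from every reading, and divide each treated value by the vehicle mean.
6. Repeat with independent differentiations, since a control has to work from batch to batch.
7. Write the medium recipe and exposure time beside the curve.

If a dose reliably kills nearly all the cells, adopt it for your control wells. If none does, record that RSL3 is unsuitable over this range in your standard medium, keep the medium, and try another compound.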